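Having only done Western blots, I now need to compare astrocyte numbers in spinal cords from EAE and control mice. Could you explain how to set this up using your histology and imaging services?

I'd count SOX9-positive nuclei in lumbar cord sections, adding GFAP to show reactivity, since GFAP can rise without any extra cells. Contact us before collecting tissue to confirm scheduling, costs and which steps we can handle.

- Plan on six to eight mice per group, with adjuvant-only controls and one disease stage.
- Perfuse with PBS and 4% paraformaldehyde, postfix overnight, then sink in 30% sucrose. Tissue frozen for Westerns is unsuitable.
- Request 20 µm transverse cryosections, about six per mouse at matched levels, stained for SOX9, GFAP, SOX10 (to exclude oligodendrocyte lineage cells) and DAPI.
- Take 20x confocal stacks and count blind, separating gray matter, lesions and other white matter and excluding the central canal.

Treat each mouse as one replicate, and record area too, because swelling lowers density. Pilot one mouse per group first.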